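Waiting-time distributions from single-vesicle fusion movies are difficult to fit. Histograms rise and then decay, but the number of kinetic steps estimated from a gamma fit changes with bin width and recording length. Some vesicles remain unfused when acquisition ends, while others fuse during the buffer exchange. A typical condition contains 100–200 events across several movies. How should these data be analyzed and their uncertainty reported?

Fit the unbinned times by maximum likelihood with censoring, which removes the binning dependence and accounts for recording length.

1. Define time zero consistently, ideally with a fluorescent marker of buffer arrival.
2. Treat unfused vesicles as right-censored, and those fusing unseen during exchange as left-censored.
3. Fit a gamma distribution plus a nonfusing fraction, recording long enough to reach a plateau so the two are separable.
4. Check against the Kaplan-Meier curve, and compare with exponential and two-rate sequential models by AIC.
5. Report 95% intervals by bootstrapping independent preparations or movies, or by profile likelihood if these are few, with event and censoring counts.

Treat the shape as an effective step number, since unequal rates and heterogeneity lower it while slow exchange inflates it. With 100 to 200 events, three versus four steps may be unresolvable, so also report median time and fusion efficiency.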